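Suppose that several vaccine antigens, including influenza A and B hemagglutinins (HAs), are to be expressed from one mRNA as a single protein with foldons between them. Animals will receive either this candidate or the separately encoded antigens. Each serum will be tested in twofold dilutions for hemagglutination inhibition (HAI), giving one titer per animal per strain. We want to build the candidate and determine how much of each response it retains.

An HAI titer reflects antibodies raised against HA as the animal actually produced and displayed it. Equal representation in a coding sequence therefore does not guarantee equal responses.

Position matters for B HA: an upstream domain can reduce its titer despite flanking foldons and long linkers. It may need a free N-terminus, although that explanation is untested.

A chain has only one position with no antigen upstream, so B HA takes that position, directly after the signal peptide. Influenza A HAs work downstream and come next. Additions then go at the C-terminus. Repeated foldons can connect them all, but cannot substitute for this order.

Since a loss can spread to B's neighbor, every strain needs testing once full-length secretion is confirmed. Each dilution step is one log2 unit, so define d as the candidate's mean log2 titer minus the control's. The geometric mean ratio is then 2^d, and transforming the confidence limits of d likewise gives its interval. Measure this ratio each time, because narrow mouse evidence supplies no general fold change.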